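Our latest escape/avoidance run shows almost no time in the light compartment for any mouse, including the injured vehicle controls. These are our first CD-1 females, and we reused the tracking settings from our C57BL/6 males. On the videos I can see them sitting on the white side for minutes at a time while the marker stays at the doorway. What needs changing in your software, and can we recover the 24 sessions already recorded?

The tracker is almost certainly still looking for a dark animal. Your white CD-1s vanish against the white compartment, so the marker stays where it last found them. The 24 sessions should be recoverable, since you can see the mice in the videos.

I don't know which program you use, so the names may differ, but back up the originals and change these in a copy of the experiment:

- Switch from dark-object detection to background subtraction, choosing lighter than background, or any difference from background if offered.
- Use an empty-box reference image from the same recording setup. If you have none, many programs can build one from the video, but check that no resting mouse is left in it.
- Lower the contrast threshold until the body is detected on white, using separate settings for each compartment if possible.
- Widen the body size limits, since CD-1s are larger but may be only partly detected.
- Turn off holding the last position while you check, so lost frames show as missing. Disable background updating too, as it can absorb a stationary mouse.

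Try this on two or three videos and compare light time with stopwatch scoring. If they agree within a few percentage points, retrack all 24 with the same settings and inspect the traces for jumps to your hand or the filament.

If contrast is too poor but the dark side is visible, track the mice there and calculate light time as session length minus dark time. Otherwise, use a trained tracker such as DeepLabCut, or score doorway crossings by hand in BORIS, blind to group and with a fixed rule such as all four paws across. For 24 videos, hand scoring at double speed may well be quickest.

For future runs, save a separate CD-1 profile and test it with a live mouse. A matte gray surface beneath the mesh helps, though you should recheck baseline preference afterward.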